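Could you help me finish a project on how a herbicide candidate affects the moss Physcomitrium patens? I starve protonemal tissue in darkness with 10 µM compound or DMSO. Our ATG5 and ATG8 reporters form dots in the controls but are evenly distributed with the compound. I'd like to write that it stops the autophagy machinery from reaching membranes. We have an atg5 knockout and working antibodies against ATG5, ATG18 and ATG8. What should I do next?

For now, write that it prevents detectable puncta. Proteins dispersed over tiny stalled membranes can look cytosolic even while accumulating there. The decisive experiment is to measure membrane association and lipidation separately.

1. Prepare fed, starved plus DMSO, and starved plus compound samples in independent replicates. Match the lines, tissue age, dose and timing to your imaging, or the blots cannot explain the pictures.
2. Homogenize in cold sucrose buffer without detergent. Clear twice at 1,600 × g for 15 minutes and save some lysate. Spin the remainder at 137,000 × g for 20 minutes.
3. Blot lysate, supernatant and pellet for ATG18 and ATG5, including the ATG12–ATG5 conjugate. The lysate reveals altered abundance or conjugation. Verify separation with a PIP aquaporin and soluble UGPase, using antibodies that recognize the moss proteins.
4. Divide each target's pellet signal by the aquaporin signal. Divide the compound ratio by the DMSO ratio from the same experiment.
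5. Resolve ATG8–PE on a 13% gel with 6 M urea, identifying it as the band missing from your knockout. Include an early sample, around 30 minutes, and run a time course with and without concanamycin A to distinguish production from degradation.
6. Read the results together. Early proteins leaving the pellet with steady totals support impaired recruitment or retention. If they stay or increase while ATG8–PE falls, the block probably follows binding and lies at or before lipidation. If both persist, suspect defective assembly, since lipidation does not prove normal initiation.
7. Test for aggregates by flotation or detergent treatment. The pellet contains many kinds of membrane, so a claim about phagophores needs evidence such as immunoelectron microscopy.
8. Check that the moss remains viable and that the compound affects its intended target. Seek genetic confirmation too, because one inhibitor alone is thin evidence for a mechanism.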